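A hasty reader of mouse colon cytometry would count every cell passing the standard dendritic cell gates as dendritic. Some are macrophages, which carry dendritic markers and lack the usual macrophage marker, CD64. Staining for two further markers, CD14 and CD26, separates them.

Similarly, beads used to purify astrocytes from juvenile mouse forebrain bring along cells of the myelin-forming lineage, probably because some bear the same antigen. Their transcripts can then be credited to astrocytes. In both cases, an accepted identifier meets a population that also satisfies it.

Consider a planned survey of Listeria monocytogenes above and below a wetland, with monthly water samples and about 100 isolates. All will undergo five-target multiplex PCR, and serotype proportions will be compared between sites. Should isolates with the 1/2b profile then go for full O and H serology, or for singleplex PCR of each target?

Here too, a marker rule defines a category in a setting rich in unfamiliar types, so the category may absorb strangers. The band key is the gate, and other serotypes are the macrophages. They would inflate 1/2b and, if unevenly distributed, could create a false difference between sites. The colon's two markers suggest adding PCR targets, but bacterial markers can be gained or lost, so that would be only a screen.

Choose serology. Surface water contains two other sources of the prs plus LMOf2365_2059 profile: a 4b clone lacking LMOf2365_1900, and 1/2a strains that have lost lmo0737 and gained LMOf2365_2059. Singleplex reactions merely confirm that gene content. Test live cultures with both panels, because O antigens distinguish 4b from 1/2b and H antigens distinguish 1/2a from 1/2b, and only then enter the serotype.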